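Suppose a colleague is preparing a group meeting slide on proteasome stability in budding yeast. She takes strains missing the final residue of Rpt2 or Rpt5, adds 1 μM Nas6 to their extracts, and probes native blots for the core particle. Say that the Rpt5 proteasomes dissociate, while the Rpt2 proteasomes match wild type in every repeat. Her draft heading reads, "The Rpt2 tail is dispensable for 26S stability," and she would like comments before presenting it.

The heading claims more than the mutant tests. Her Rpt2 protein retains two of the three residues in its HbYX motif, and this allele can appear fully resistant even though the tail helps stabilize the proteasome. With the whole motif deleted, Nas6 does cause dissociation, though visibly less than in Rpt5 mutants. Whether the shorter deletion preserves a tyrosine contact or merely causes an undetectable defect is unsettled.

Her Rpt5 result is sound and shows that the Nas6 is active. Neither that control nor further repeats can make up for the incomplete Rpt2 deletion.

She should remove all three residues and test the new strain beside her two mutants and wild type, using 0, 1 and 10 μM Nas6 and immunoblots of 4% native gels. If only the new Rpt2 allele responds, she should adopt it. If both respond, either is suitable at the effective dose. If neither does while Rpt5 responds, affinity or gating measurements come next. For the meeting, she should change the heading to "Removing the last Rpt2 residue causes no detectable sensitivity to 1 μM Nas6."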